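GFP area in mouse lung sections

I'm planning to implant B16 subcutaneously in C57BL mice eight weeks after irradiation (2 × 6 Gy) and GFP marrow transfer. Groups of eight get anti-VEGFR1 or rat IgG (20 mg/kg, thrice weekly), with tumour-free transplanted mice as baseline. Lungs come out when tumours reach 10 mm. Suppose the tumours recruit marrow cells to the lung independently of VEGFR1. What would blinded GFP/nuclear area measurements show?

Both tumour-bearing groups would show a higher GFP/nuclear area ratio than the tumour-free mice, with anti-VEGFR1 and rat IgG giving similar values. Blocking a receptor that recruitment does not need leaves the influx intact, and collecting lungs at 10 mm matches tumour size even if the antibody slows growth.

Expect appreciable GFP at baseline, because donor cells replace circulating leukocytes and many lung macrophages after irradiation. Could the transplant procedure explain the rise as well? All three groups undergo it, and eight weeks allows the acute inflammation to subside, so its contribution is already counted in the tumour-free lungs. The excess above that baseline reflects the tumour.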